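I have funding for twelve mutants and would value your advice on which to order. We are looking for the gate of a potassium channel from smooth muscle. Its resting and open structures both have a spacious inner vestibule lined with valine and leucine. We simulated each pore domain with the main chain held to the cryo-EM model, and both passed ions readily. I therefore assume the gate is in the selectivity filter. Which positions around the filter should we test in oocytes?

Rerun both pores with the main chain released before ordering anything. Your reason for targeting the filter is that the resting vestibule conducts, and holding it still could have produced that result. Such vestibules can stop ions by losing water once their helices shift slightly closer, a motion that flexible side chains cannot replace.

Start from your hydrated systems, switch off every protein position restraint and allow 200 ns or more at zero field. Wait for water occupancy, cross-pore Cα distances, side-chain directions and hinge hydrogen bonds to stabilize. Then compare currents over five to ten unrestrained microsecond runs per structure, using 300 mV and 1 M KCl. Exclude gross collapse and invading lipids as explanations.

If only the resting pore repeatedly tightens and loses much of its water and most of its current, spend most of your mutants on residues facing its relaxed vestibule. Polar substitutions there should favor wetting and opening, which your recordings can test. Keep a few filter mutants, since drying could be an intermediate step. If the freed pore still conducts, the filter becomes a stronger candidate.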